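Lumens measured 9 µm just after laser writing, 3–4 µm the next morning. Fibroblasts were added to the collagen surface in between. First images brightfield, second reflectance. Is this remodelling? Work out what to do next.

Probably not, or at least these images can't show it. Brightfield and reflectance place the wall differently, so measure the same lumens both ways today. If brightfield still gives about 9 µm, the change is in the measurement. If it also gives 3–4 µm, they have narrowed.

There are three explanations, likeliest first:

1. The imaging methods disagree. Brightfield can include the halo and disturbed collagen around the cut, while reflectance can under-read through debris or an off-centre slice. Take z-stacks at fixed settings and measure at the widest plane.

2. The gel relaxed after writing. Gas can stretch a fresh lumen for up to two hours, and changes in medium or temperature can shift it further. This would also happen without cells. Suspect it first if you wrote soon after casting, since freshly set collagen can close in as the gas clears, probably because it's still too weak. Age the gel for about 24 hours, keeping it hydrated. Equilibrate in medium at 37 °C before writing, and take the baseline once the gas has cleared and the width is steady.

3. The fibroblasts compacted the gel. They can pull appreciably overnight, so look for a thinner gel, detached edges and greater narrowing near the cells. If so, seed fewer, write deeper or anchor the gel with a polydopamine coating.

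For the next run, write six day-old gels from one mix, seed three and give the others medium alone. Image the same positions by reflectance just after writing, about two hours later (before seeding) and the next morning. Include shallow and deep channels, and record gel thickness and channel spacing, which reveal bulk shrinkage. If you originally wrote in fresh gel, add an unseeded fresh one to test the effect of age.

Equal narrowing in both groups points to the gel settling. Extra narrowing in seeded gels implicates the cells, and a repeat with 10 µM Y-27632 should reduce it if contraction is responsible.

If the walls remain ambiguous, perfuse 1 µm fluorescent beads to check the open bore, since dextran leaks into collagen and blurs the edge. If the narrowing is real but reproducible, write oversized and use the next-day diameter as your working size.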